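More than 2 µl of DNA in Qiagen EZ1 elution buffer reportedly inhibits rapid Nanopore library preparation, perhaps because the buffer contains azide. A poor library can therefore come from ample DNA. In any assay, a low output may reflect what accompanied the target as well as how much target there was.

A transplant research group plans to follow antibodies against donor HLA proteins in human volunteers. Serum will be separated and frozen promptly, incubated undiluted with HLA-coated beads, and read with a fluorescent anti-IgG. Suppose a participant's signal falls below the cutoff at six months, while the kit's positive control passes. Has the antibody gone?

This plan also delivers a full dose of accompanying material to a sensitive step. Serum replaces the eluate, and complement is the potential inhibitor. It is known to interfere in HLA assays, so persistent antibody could be recorded as lost, whatever the control shows.

In mouse bead assays, suppression can reach two- to tenfold, and using less sample recovers plentiful IgG but not necessarily scarce antibody. The size here is uncertain, and results are not consistent across laboratories. Heat one aliquot at 56°C for 30 minutes and compare it with untreated serum, both neat and serially diluted. Judge it against about 25 negatives heated and diluted identically. A gain beyond theirs, or an untreated signal that rises on dilution, points to interference. If heating improves the separation, retest every time point that way before declaring a loss.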